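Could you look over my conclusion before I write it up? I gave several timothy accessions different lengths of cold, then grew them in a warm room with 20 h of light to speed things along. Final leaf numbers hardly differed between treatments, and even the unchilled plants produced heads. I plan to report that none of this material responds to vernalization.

Comparing leaf totals is standard in cereals, but in timothy they often stay flat despite a strong flowering response. Your lighting also matters, since 20 h days can replace the cold that northern types need at 16 h.

Rerun chilled and unchilled plants together at 16 h and 15–20 °C. For about 100 days, record heading dates, the proportion heading and tiller types, counting elongated stems with vegetative apices as nonflowering. Call an accession unresponsive only if it heads equally fast and fully without cold, and state the daylength alongside that verdict.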